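A microbiologist naturally assumes that inhibiting a sulfide-making enzyme will lower sulfide. Yet aminooxyacetate can raise it, probably by also inhibiting related enzymes that use sulfide up. The general point is that a drug's unintended target helps set the result, in a direction that depends on what that target normally does.

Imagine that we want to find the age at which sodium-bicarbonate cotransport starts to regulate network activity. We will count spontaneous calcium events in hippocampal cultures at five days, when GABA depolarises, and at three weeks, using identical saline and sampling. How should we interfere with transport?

Event counts, like sulfide, are a net outcome. GABA-A receptors resemble the sulfide consumers in older cultures, holding the signal down, but can drive it in young ones. A tool that also blocked them could lower early activity and raise late activity, inventing a developmental switch in transporter function.

The obvious inhibitor, S0859, carries that risk. In mature cultures, 50 µM can extinguish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents. In young cultures, this remains a suspicion.

Use transporter deletion, therefore, and confirm impaired pH recovery. At each age, measure GABA-A conductance with focal 30 µM isoguvacine in tetrodotoxin, including under S0859 if you use it. Accept a role for transport only at ages where deletion changes activity and leaves that conductance intact.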